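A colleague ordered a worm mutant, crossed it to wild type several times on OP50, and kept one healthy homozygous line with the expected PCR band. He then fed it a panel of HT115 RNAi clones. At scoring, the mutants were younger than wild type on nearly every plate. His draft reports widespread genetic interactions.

The food alone could explain this result. As with the copper-importer mutation in RB2355, a hidden lesion may barely affect worms on OP50 yet severely delay them on HT115 without RNAi. A correct PCR band cannot exclude one.

Before claiming interactions, he should time several outcrossed lines against wild type and an independent allele on OP50 and pure empty-vector HT115. He must start from bleached eggs, because 1% OP50 can obscure the defect. He should then repeat the panel in a line matching the independent allele, against its own empty-vector control.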